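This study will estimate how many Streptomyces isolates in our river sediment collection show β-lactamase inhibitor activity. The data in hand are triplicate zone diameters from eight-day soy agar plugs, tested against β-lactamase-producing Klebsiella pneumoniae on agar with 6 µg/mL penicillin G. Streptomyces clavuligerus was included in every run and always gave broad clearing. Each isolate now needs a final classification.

No isolate will be classified as negative until tested on matched plates at 0, 6 and 60 µg/mL penicillin G. The existing data may undercount weak producers, and neither triplicates nor a strong control can reveal that loss. Valid runs will require confluent growth at 60 µg/mL and inactive sterile plugs. Penicillin-dependent zones will count as candidates, with those appearing only at 60 listed as probably weaker. Zones without penicillin will be scored as antibiotic activity, with inhibitor status unresolved. Remaining isolates will be reported as "not detected," with medium, age and doses.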